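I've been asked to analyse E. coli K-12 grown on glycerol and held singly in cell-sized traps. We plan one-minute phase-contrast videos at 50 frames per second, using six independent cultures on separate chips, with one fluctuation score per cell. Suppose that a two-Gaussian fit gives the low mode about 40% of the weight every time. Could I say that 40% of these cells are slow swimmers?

The obvious worry is a bad culture or chip, but agreement across six independent preparations would dispose of that.

What bothers me more is that each history gets collapsed into one number. If an individual has good and bad stretches about as long as the observation, a summary can't distinguish a bad stretch from a poor performer. Repetition just reproduces the confusion.

Bacteria in traps this tight do have long slow spells, possibly because walls hinder flagellar bundling. My low mode would include capable swimmers filmed at the wrong moment, so 40% would overstate the slow fraction by an amount I can't guess.

I need to classify cells from their time courses. I'll slide a five-second window along each intensity trace and divide its standard deviation by an empty trap's. After pooling with equal weight per cell, I'll fit two Gaussians, if two modes appear, and take their weighted crossing as the threshold. Provisionally, cells below it in over 90% of windows are persistently slow, those under 10% are persistently fast, and the rest switch. I'll report those fractions and the recording length, with the average time spent slow listed separately.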